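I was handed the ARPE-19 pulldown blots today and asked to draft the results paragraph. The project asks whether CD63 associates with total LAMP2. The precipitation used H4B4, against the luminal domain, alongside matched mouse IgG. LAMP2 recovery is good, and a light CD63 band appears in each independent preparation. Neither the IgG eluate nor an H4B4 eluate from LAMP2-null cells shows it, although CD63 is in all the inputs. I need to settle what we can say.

Does it matter which isoform brought CD63 down? It would if I were crediting LAMP2B on the strength of ab18529, which can also capture LAMP2A and its partners. Here the question concerns total LAMP2, and H4B4 recognizes the domain that all three isoforms share. CD63 carried by any of them counts.

I can therefore read these blots in the usual way. The band is reproducible and both negative controls are clean. I will write that CD63 co-precipitates with LAMP2, show the inputs and controls, and leave open whether the contact is direct.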